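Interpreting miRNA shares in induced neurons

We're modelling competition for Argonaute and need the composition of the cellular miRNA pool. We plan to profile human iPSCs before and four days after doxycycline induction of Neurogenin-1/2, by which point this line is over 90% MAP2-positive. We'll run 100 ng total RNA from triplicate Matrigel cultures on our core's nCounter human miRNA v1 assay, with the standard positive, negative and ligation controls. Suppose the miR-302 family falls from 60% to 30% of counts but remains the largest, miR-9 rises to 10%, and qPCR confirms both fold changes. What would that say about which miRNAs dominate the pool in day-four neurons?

Start with whether that much miR-302 could plausibly persist. Argonaute-loaded miRNAs can last for days, and cells leaving the cycle stop diluting them, so substantial carryover at day four is reasonable. Leftover stem cells are a weaker explanation. If they make up under 10% of the culture and contain similar amounts of miRNA per cell, they supply at most about six of your thirty percentage points. Matrigel should contribute negligible RNA beside a whole culture.

The harder step is getting from counts to molecules. nCounter ligates a tag to each miRNA and then hybridises it to probes, with an efficiency that depends on sequence and on the exact 3′ end. Responses can differ by tenfold or more between miRNAs, whereas your gap between miR-302 and miR-9 is only threefold. If miR-9 were detected five times less efficiently, it would actually outnumber miR-302 by five to three. The standard controls show that the chemistry worked, without calibrating individual targets. Agreement with qPCR doesn't settle it either, because a constant sequence-specific efficiency cancels out of a fold change on both platforms.

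The denominator has a related weakness. Percentages include only what this early, fixed panel detects, so an abundant species that is absent or poorly read simply disappears from the pool. I would be particularly wary of a low miR-124 reading, since neurogenin-driven neurons should induce it strongly and its ends are heterogeneous. A single badly undercounted species could rearrange your whole ranking.

I would therefore read your result as good evidence that miR-302 declines and miR-9 rises, with dominance still unresolved. miR-302 might really be first, but the risk of misranking is too large for a competition model. Take the composition from small RNA sequencing of the same RNA, using randomised adapters and an equimolar synthetic reference, then anchor the leading species, including miR-302, miR-9 and miR-124, with standard curves of synthetic RNA. Fit the model to those calibrated amounts.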